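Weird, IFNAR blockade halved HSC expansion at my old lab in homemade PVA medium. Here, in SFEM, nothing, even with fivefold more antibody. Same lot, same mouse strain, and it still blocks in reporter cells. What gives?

My bet is that SFEM is masking the dependence. Your reporter result and the higher dose argue against inadequate blockade, so go back to PVA before adding more antibody. In order, I'd consider these:

1. Other signals replace tonic interferon. In albumin-containing SFEM, cells differentiate quickly and release inflammatory cytokines that may bypass IFNAR, while PVA keeps these low. That mechanism is uncertain, as the media differ in several ways. Match your old SCF and TPO concentrations, density and feeding schedule, since medium changes remove secreted cytokines.
2. Progenitors are hiding the effect. Count absolute EPCR+ CD150+ LSK cells as well as total cells.
3. The original effect came from something else, such as azide or endotoxin in the antibody, to which albumin-free cultures may be more sensitive. Use a low-endotoxin, azide-free preparation and matched isotype.

Split one sort between PVA and SFEM with identical cytokines, each with blocker or isotype. Measure Ifit1, Isg15 and Irf7 at 24 to 48 hours, then HSC numbers and supernatant CCL5, IL-1β and IFN-β at your old endpoint.

If blockade lowers those genes only in PVA, high expression in SFEM suggests compensation or incomplete blockade (check IFN-β-induced pSTAT1 there), while low expression suggests little tonic signal. If they fall in both but expansion drops only in PVA, the dependence is conditional. If PVA no longer reproduces the effect, look at the PVA lot, oxygen level and the new colony's microbiota. Ifnar1 knockout cells would settle specificity, as the antibody should do nothing to them.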